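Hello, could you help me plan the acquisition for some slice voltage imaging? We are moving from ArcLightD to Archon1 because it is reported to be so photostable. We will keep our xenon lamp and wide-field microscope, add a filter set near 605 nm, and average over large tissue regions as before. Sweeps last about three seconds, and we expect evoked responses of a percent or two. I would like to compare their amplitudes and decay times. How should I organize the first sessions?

Spend the first session finding out how much the baseline falls, because switching could make it worse. Archon1's reputation was built on individual cells and powerful red lasers. With weak lamp excitation and tissue averaging, allow for a dimmer image and a drop of several percent per sweep, possibly double what ArcLightD gives and larger than your response. Support for those figures is slim, so check both proteins yourself.

1. In every field, take sweeps with the stimulator off and all other settings identical.
2. From the raw traces, log starting brightness, counts lost and 100 × (F_start − F_end) / F_start.
3. Repeat on unlabeled tissue with both filter sets. Fading autofluorescence is suspected but unproven.
4. Subtract the stimulator-off trace from each response and divide by resting fluorescence. If you fit an exponential instead, exclude the tails generously, since they last hundreds of milliseconds, and longer with ArcLightD.
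5. Try the correction on a spare stimulator-off sweep, and disregard slow components no bigger than what remains.

Archon1 may still win on response size, so assess that separately.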